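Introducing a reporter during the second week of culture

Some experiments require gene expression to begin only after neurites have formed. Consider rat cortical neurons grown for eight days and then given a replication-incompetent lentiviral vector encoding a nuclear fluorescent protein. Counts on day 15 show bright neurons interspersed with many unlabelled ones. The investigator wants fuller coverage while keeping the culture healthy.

Most people would first add more vector or reach for Polybrene. The former consumes stock, and the latter injures neurons. Neither removes the hyaluronan-rich meshwork that develops around maturing cells and is thought to hinder the particles' approach.

Hyaluronidase digests this meshwork, and at 10–30 U/mL it improves transduction with no evident cost in survival. Dissolve the bovine testicular enzyme just before use at three times the intended concentration in complete medium. For greatest coverage, use 150 µL of warm 90 U/mL stock in a final 450 µL, with conditioned medium and vector making up the rest. Add the vector last, and allow an uninterrupted exposure of at least 48 hours. Determine the labelled proportion of NeuN-positive cells one week later.

The useful range is narrow, and ten times this dose is largely lethal. Because supporting data are modest and effects on fine morphology are unknown, compare survival and the intended readout against enzyme-free sister wells. Experiments that need undisturbed perineuronal nets require another approach.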